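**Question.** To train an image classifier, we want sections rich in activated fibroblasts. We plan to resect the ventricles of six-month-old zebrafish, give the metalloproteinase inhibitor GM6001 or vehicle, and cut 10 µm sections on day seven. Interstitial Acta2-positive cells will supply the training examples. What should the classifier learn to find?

**Model answer.** Every example is chosen by one marker, whose meaning was established in other animals. Such a marker can have additional carriers, all counted under the expected name. Surface CD63, used to follow neutrophil granule release, can stay raised when release stops, probably because other vesicles carry it too.

Here the classifier will largely learn the wrong cells. The extra Acta2-positive cells under GM6001 lack a col1a2 fibroblast reporter. It will also miss the intended ones, since fibroblasts in this model induce postnb and fn1a/b without detectably inducing acta2.

Choose examples by a col1a2 or tcf21 reporter together with postnb and fn1a/b expression, excluding fli1a-positive endocardium. Label cells selected by Acta2 alone as unidentified, and avoid even "myofibroblast-like".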